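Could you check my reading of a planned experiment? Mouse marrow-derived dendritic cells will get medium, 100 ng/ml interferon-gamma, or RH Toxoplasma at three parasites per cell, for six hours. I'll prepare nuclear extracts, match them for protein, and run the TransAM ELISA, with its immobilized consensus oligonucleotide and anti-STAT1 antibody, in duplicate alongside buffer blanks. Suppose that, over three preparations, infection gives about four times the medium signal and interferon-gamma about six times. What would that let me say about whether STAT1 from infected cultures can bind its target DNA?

I'll follow STAT1 from the cell to the well. It must enter the nucleus and then come out in the extract. Anything left tightly bound to chromatin is lost, and parasite protein could dilute a protein-matched sample. Both would lower the infected signal, so neither explains a fourfold rise, though they make four versus six a loose comparison.

Next, could the signal just be protein sticking to plastic or to any DNA? Buffer blanks don't test that, but the medium extract supplies a protein-matched background. To produce color, the material must survive washing and be recognized by anti-STAT1. Infection would have to raise that background enough to rival the interferon-gamma response, which I find unlikely when activated STAT1 dimers readily bind this sequence. Competition with free wild-type versus mutant oligonucleotide would confirm specificity, and I'd expect it to pass.

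I would therefore conclude that infected cultures contain increased nuclear STAT1 that can bind its consensus DNA in vitro, so infection has not abolished that ability. The result describes the pooled culture and a naked oligonucleotide, so it doesn't establish binding per STAT1 molecule, occupancy of native promoters, or transcription.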